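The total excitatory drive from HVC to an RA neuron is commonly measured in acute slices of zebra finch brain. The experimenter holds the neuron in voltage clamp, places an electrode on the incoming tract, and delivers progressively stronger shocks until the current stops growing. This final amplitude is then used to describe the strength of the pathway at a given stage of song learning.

Mount each hemisphere on a platform inclined at about 26°, cut face against the slope and dorsal side lowest, before taking 300 µm sections. Straight parasagittal sections still respond, but can sever much of the input, since nuclei equidistant from the midline need not be joined by axons parallel to it. Stronger shocks cannot recover disconnected fibers. Because the benefit of tilting is poorly documented, compare inclined and level hemispheres in pilot birds. Adopt the plane giving the greatest maximal current at comparable single-fiber amplitude, and use it throughout.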